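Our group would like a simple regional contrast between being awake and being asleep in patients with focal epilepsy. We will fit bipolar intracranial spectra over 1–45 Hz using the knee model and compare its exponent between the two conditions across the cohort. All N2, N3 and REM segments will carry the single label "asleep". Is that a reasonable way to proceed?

In recordings like yours, the knee-model exponent is higher during wakefulness and nearly constant across N2, N3 and REM. That constancy is a problem when someone wants to distinguish the sleep stages, for which knee frequency is the better parameter. You are giving them all one label, so the exponent changes just where you need it to.

Fit log10 P(f) = b − log10(k + f^χ), summarize χ by region for each condition, and run your awake-versus-asleep comparison, expecting the larger values in wakefulness.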